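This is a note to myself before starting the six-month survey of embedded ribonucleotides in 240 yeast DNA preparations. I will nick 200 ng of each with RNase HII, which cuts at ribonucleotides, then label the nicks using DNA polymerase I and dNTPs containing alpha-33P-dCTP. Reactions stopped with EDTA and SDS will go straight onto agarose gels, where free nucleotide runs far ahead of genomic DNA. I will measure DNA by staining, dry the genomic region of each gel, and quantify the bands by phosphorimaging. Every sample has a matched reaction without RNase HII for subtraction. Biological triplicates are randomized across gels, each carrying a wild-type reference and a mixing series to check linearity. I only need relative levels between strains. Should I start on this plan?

Your plan depends on whether a strain could give a stronger band without having more embedded ribonucleotides. The most obvious route is DNA that is already nicked, through its biology or rough extraction, because polymerase I will label those breaks too. However, they appear in the matched reaction without RNase HII and are subtracted. Unequal recovery could also strengthen a band, but you measure the DNA in the gel.

Leftover radioactive dCTP is another candidate, since you load without a cleanup. Here the gel does the separation, you dry only the genomic region, and any residual haze should be similar in the paired lanes. EDTA stops the polymerase and SDS releases bound protein. Purifying 480 reactions would add work and variable losses of long DNA for little gain.

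Nick translation adds many labelled nucleotides per nick, so a more active reaction could imitate more ribonucleotides. That would matter for absolute counts, but relative levels only require comparable labelling per nick. Randomized triplicates and the wild-type reference keep enzyme drift, isotope decay and exposure from following strain identity. If closely spaced nicks or limiting nucleotide compress the response, the mixing series should show it from the first gel onward.

Could residual RNA supply the signal? Free RNA mostly runs elsewhere, and priming that does not need RNase HII is subtracted. Hybrids processed by the enzyme might contribute, but nothing you describe suggests that they would dominate. I also know that yeast mitochondrial DNA retains ribonucleotides and can run with the genomic band. Those are real embedded ribonucleotides, so they belong in the comparison of whole preparations you describe, and would need separating only for a specifically nuclear claim.

I am fairly confident that the likely sources of a false strain difference are either removed by your design or would become visible early in the survey. Start on the plan as written.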